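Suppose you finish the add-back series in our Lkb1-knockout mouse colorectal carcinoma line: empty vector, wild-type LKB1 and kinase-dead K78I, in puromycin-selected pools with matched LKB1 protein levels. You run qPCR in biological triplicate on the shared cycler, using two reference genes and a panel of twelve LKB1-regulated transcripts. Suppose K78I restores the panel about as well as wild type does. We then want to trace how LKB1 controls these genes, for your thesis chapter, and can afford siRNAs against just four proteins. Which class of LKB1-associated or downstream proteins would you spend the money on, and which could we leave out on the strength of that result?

The tempting reading is that LKB1 controls these genes without its kinase activity, so we could drop AMPK and its relatives and concentrate on binding partners. That follows only if K78I is effectively inactive in our cells, which the qPCR does not measure.

Some alternatives are easy to set aside. The empty-vector pool controls for transduction and puromycin, pools average out clonal quirks, and two reference genes make a normalisation artefact across twelve transcripts unlikely. The knockout also leaves no endogenous LKB1 for the mutant to stabilise. So I would believe the rescue.

Residual catalysis is harder to dismiss. K78I removes the lysine that positions ATP, and such substitutions can cripple a kinase without abolishing its activity. Our two proteins are matched to each other, but both could be well above the endogenous level. LKB1 also acts by switching on other kinases, so a small fraction of normal activity could build up enough active substrate to saturate a transcriptional response. I don't know how much activity K78I retains in this line, but equal rescue is what we would see either with a leaky mutant or with a true scaffolding function.

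Switching to STRAD and MO25 would not separate those explanations, because they both complex with LKB1 and activate it. Among the substrates, the salt-inducible kinases have the most direct route to transcription, through the CRTC coactivators and class IIa HDACs. They overlap in function, so single knockdowns could easily miss their contribution.

I would therefore leave out no class on the strength of this result, since we would run a real risk of discarding the actual pathway. My provisional four are SIK1, SIK2 and SIK3, knocked down together, and AMPKα1, a choice based on known biology and not on the rescue. Before ordering, I would add back D194A, which disables magnesium binding, and blot all the pools for phospho-AMPK Thr172 under energy stress. Only if a mutant rescues while its phosphorylation stays at empty-vector levels would I move the money to binding partners.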